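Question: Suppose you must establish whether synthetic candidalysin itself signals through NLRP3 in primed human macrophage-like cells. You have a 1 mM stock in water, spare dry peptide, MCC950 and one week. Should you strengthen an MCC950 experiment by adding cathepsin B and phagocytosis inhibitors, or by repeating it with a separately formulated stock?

Model answer: The design relies on water to carry a hydrophobic substance. Poorly dissolved substances deliver less free material than intended, plus solids with effects of their own. Macrophages engulfing peptide solids could thus make MCC950 appear to reveal the peptide's pathway. The extra inhibitors won't expose this, since they can reduce responses to both forms.

Choose the second stock. Aqueous candidalysin can consist mostly of microparticles, which understate its activity and probably cause NLRP3-dependent release. Evidence across labs is mixed, so verify it. Dissolve the spare powder in neat DMSO at 1 mM, test around 1 µM and below with 1% DMSO throughout, and inspect both preparations at 200×. Pretreat for an hour with 2 µM MCC950, with nigericin as the positive control. Inhibition of the particulate preparation alone points to an artefact.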